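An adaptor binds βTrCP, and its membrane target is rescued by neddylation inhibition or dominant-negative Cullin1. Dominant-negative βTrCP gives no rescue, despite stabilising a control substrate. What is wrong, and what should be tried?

βTrCP is still the best candidate. Its F-box-deleted form can fail to rescue a βTrCP-dependent target across doses, and your control validates it only for that substrate and readout. Why is unclear, though it may still permit lysosomal routing.

Alternatively, inhibition is incomplete, another F-box protein is responsible (the adaptor could itself be a βTrCP substrate), or Cullin1 inhibition rescues indirectly by altering target synthesis or trafficking.

The quickest check is to mutate the adaptor's βTrCP-binding site, confirming normal expression and lost binding. Alongside that, knock out BTRC and FBXW11 together, since knockdown may leave enough to work. Sequence every allele and add each paralogue back separately, as they may not be interchangeable. If βTrCP is required, the difference between wild-type and mutant adaptor should vanish in the knockout and return with the relevant paralogue. A persisting gap may mean the mutation also disrupts binding to other partners.

If downregulation persists in a verified double knockout that stabilises your control, confirm SKP1 dependence and screen the roughly 70 human F-box proteins by siRNA or CRISPR, reading surface target by flow cytometry. Adaptor pulldown with mass spectrometry is a good alternative, using 1 µM MLN4924 for about four hours to preserve substrate complexes. Validate hits by add-back and target ubiquitination.

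Should nothing emerge, measure target mRNA, half-life and adaptor abundance under Cullin1 inhibition to look for an indirect effect.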